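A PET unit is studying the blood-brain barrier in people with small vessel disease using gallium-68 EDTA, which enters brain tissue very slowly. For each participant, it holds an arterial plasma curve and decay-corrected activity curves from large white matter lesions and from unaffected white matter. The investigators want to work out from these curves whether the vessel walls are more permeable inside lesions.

Begin with the flux across the walls. With permeability P, surface per tissue volume S and plasma concentration Cp, tracer enters at rate PS × Cp. If leakage is slow and return negligible, tissue activity is accumulated tracer plus tracer in the plasma fraction, vp:

Ct = PS × ∫Cp dt + vp × Cp.

Dividing by Cp gives the Patlak line:

Ct/Cp = PS × (∫Cp dt)/Cp + vp.

Doubling either P or S doubles the slope, so slopes alone cannot identify leakier walls. The intercept offers partial information about the vessels. Therefore fit `mmrm(PS ~ region + vp + us(region | id), data = d)` with and without vp, reporting both contrasts, their confidence intervals, regional vp and its effect.

Why keep both? For cylinders of radius r at fixed haematocrit, S ∝ vp/r, giving PS ∝ P × vp/r. At equal vp, fewer vessels with twice the radius and twice the permeability produce an identical slope. A contrast erased by adjustment can thus conceal leakier walls, and isolating P requires an independent surface estimate.

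Reports conflict on which way lesion vp shifts, so inspect your own intercepts.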